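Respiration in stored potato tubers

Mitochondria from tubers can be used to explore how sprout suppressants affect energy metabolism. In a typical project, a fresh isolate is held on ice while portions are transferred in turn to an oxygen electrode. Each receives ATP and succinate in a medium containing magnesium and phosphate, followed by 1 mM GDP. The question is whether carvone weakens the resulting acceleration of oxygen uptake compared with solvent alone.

Establish that the control response is stable before testing carvone. The warning comes from baker's yeast, where GDP can more than double respiration in a preparation's first trace, yet raise it by only a quarter in portions assayed over the following hours. Counterbalancing handles gradual drift, but a single oversized response inflates whichever group contains it. The evidence is confined to one yeast strain in one laboratory, so potato may show a different drop or none.

To find out, designate the opening GDP trace as untreated and report it on its own. Record all times from isolation, and express each response as the rate with GDP minus the preceding baseline. Resume after 15–30 minutes with solvent controls, repeating until two successive responses differ by no more than the assay's usual error. A pause alone does not demonstrate stability.

Next, interleave carvone and solvent in balanced order, average only these traces, and confirm the plateau with a last control. Comparing opening and plateau responses across several isolations will reveal whether tubers share the yeast behavior.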